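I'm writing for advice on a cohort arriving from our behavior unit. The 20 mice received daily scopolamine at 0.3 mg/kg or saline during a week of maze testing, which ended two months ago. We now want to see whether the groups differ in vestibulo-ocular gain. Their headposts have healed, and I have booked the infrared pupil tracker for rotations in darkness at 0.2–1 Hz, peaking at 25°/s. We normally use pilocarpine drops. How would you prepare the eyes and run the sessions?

Use your normal pilocarpine drops, on their own, in both groups. They become inadequate when a systemic muscarinic antagonist is active during recording, because it blocks the iris sphincter receptors that pilocarpine stimulates. In that circumstance, one adds brimonidine/timolol for every group to reduce the dilator's adrenergic drive. Your last injections were two months ago. Scopolamine binds reversibly and will have cleared long since, so the receptors are free. The extra drops would only introduce possible sedation and slowing of the heart.

I would run the sessions as follows.

1. Habituate all the mice to head fixation equally, and code their identities so that the operator does not know their treatment history.
2. Put a small drop of your usual pilocarpine on the recorded eye and wick away the surplus. Keep the concentration, volume and waiting time the same for everyone.
3. Turn off the lights and confirm that the whole pupil outline stays visible as the eye moves. Use the first few sessions to verify that constriction lasts through your protocol.
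4. Calibrate each eye, log pupil diameter, and correct the calibration for it. Equal drops do not always produce equal pupils.
5. Run your frequencies in a consistent order, interleaving animals from the two groups through the day. Keep them warm and alert, because drowsiness reduces gain.
6. Remove blinks and quick phases, fit sinusoids to the eye and table velocities, and divide eye amplitude by table amplitude at each frequency.
7. Compare the groups with the mouse as the unit of analysis. Match session number and time since the drop, since gain can slip a little on retesting.

If an animal shows low gain, review its video and alertness as you ordinarily would. If both are satisfactory, keep the measurement.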